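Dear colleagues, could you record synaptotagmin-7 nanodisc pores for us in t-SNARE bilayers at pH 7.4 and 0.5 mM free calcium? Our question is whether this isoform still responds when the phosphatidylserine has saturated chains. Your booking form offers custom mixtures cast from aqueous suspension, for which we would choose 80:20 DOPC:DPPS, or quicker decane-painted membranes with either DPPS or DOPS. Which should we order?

The quicker service depends on everything dissolving. A reluctant component gets underdelivered, while an easier relative may dissolve precisely because it lacks the property of interest. DPPS is too insoluble in decane, and DOPS has no saturated chains to pack. With either, you might claim that synaptotagmin-7 tolerates a membrane it never met.

Please order the aqueous preparation. We will blend your t-SNARE liposomes 1:5 with 30 mM lipid in water and vacuum-dry 6 µL on the aperture for an hour. We then rehydrate from inside the cup, press out the plug, fill the outer chamber and reseal with a brushful of plain decane. Send synaptotagmin-1 nanodiscs as well, since they should respond to calcium in identically made DOPS membranes but not in your DPPS ones.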